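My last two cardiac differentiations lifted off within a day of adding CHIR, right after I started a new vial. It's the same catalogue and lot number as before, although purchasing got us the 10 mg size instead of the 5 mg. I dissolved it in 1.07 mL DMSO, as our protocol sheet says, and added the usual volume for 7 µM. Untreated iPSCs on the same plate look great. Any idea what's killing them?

Your new stock is almost certainly twice as concentrated as you intended. The 1.07 mL on the sheet makes 10 mM from 5 mg of CHIR99021, so 10 mg gives 20 mM. Your cells got about 14 µM instead of 7 µM, which is enough to kill and lift many iPSC lines within a day.

The stock itself is fine. Either add half the usual volume, which is 0.35 µL per mL of medium, or mix what remains with an equal volume of DMSO to make 10 mM and use the usual 0.7 µL per mL. I'd dilute it so that it matches the protocol. Make sure it's fully thawed and clear first, relabel every aliquot, and tell anyone else who has used it.

For the next run, use fresh cells at your usual confluence and include wells at 6, 7 and 8 µM, since the effective window is narrow and vial contents can vary slightly. Add a well with the old stock if any is left. Some floating cells after a day are normal, but the sheet should stay attached.

It's also worth changing the protocol sheet to read "215 µL DMSO per mg for 10 mM (free base)", so the next change in vial size doesn't catch anyone out.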